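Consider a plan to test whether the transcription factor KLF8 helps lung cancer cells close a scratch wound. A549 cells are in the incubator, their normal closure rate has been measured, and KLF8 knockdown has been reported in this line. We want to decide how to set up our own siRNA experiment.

RNA-seq samples transcripts whether or not the investigator cares about them. Untreated controls from unrelated studies therefore measure KLF8 independently of any claim about it. Counts grow with sequencing depth, so we calculate 1,000,000 × KLF8 value / protein-coding total. Shallow sampling creates zeros, so we require good detection of a modestly expressed gene such as TBP. Values repeatedly below roughly one then imply little to silence.

Untreated A549 falls in that range, making siRNA probably uninformative despite the precedent. We should choose an expressing line and confirm expression in our stock before transfecting.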